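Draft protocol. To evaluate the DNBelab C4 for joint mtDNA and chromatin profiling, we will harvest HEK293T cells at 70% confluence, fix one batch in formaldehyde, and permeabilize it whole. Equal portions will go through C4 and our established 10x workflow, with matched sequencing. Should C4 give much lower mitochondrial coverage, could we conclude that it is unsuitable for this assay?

Comments. Both instruments receive a preparation developed for just one of them. Identical handling can favour the system it was designed around, since the other's enzymes may be less able to work on the treated material.

Formaldehyde is the 10x choice, and on C4 it yields only 10–20% mitochondrial fragments, perhaps because crosslinked DNA amplifies badly there. You might reject a usable instrument over its fixative.

C4 should be judged with cold absolute methanol, which on limited evidence gives about 60–70% in cell lines and higher transcription start site enrichment. Leave the 10x arm alone, and prepare the C4 arm as follows, spinning for 5 minutes at 4°C throughout.

1. Divide the cells before fixation.
2. Fix the washed C4 portion in 1 mL of precooled methanol for 10 minutes on ice.
3. Spin at 300 × g and wash in cold PBS.
4. Permeabilize in 100 µL of 0.1% NP-40 buffer for 10 minutes on ice.
5. Wash three times without detergent at 400 × g, then count and tagment.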